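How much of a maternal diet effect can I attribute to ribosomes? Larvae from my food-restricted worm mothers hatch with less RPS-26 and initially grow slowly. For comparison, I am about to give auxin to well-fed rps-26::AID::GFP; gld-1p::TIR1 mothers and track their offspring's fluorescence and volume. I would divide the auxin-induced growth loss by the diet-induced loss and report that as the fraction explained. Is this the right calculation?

Best answer: That ratio only makes sense if both treatments lower hatchling protein equally. Your auxin arm may not lower it at all, because gld-1p can leave offspring unchanged even at 1 mM. You would get a ratio near zero and wrongly dismiss ribosomes.

Switch to sun-1p::TIR1, active in early embryos as well as the germline, and use that homozygous strain for every arm. Expose L4 mothers to 250 µM IAA for 24 hours at 25°C. The drivers have not been compared extensively, so verify depletion using background-corrected GFP per area at hatching. Expect roughly 10-15% below untreated controls, much like maternal dietary restriction, and nudge the dose until your two deficits match.

Next, image well-fed larvae without auxin and get g, the robust slope of ln(volume), over 2.5-6 hours after hatching. Later windows lose the effect because larvae recover during L1.

Now calculate (g_control − g_auxin)/(g_control − g_restricted). Describe it as the share of the slowdown reproduced by hatching with less RPS-26. It does not isolate maternal loading, since sun-1p also permits embryonic degradation.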